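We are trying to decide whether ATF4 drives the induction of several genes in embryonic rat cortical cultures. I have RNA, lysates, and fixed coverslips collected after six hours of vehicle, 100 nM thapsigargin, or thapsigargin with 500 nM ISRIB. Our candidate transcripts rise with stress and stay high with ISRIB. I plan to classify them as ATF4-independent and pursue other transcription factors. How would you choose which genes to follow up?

First establish whether ISRIB actually lowered ATF4 in your neurons. Co-stain your coverslips for ATF4 and MAP2, subtract background, and measure nuclear ATF4 in MAP2-positive and MAP2-negative cells separately. At your doses, cortical neurons can retain almost all their ATF4 even as ISRIB partly restores general translation. Non-neuronal neighbors lose ATF4, as HEK293 cells do. Your genes may have stayed on because ATF4 was still there.

That behavior rests on little evidence, and reports conflict, so test it before classifying anything:

1. Repeat your three conditions and add thapsigargin with 2 µM GSK2606414. This PERK inhibitor should strongly suppress neuronal ATF4, a job for which ISRIB is no substitute. Collect RNA and protein, and stain at about 6 and 24 hours.
2. Treat HEK293 cells alongside them to confirm that your ISRIB blocks ATF4 there.
3. At five hours, give sister cultures 50 µM homopropargylglycine in methionine-free medium for 30 minutes. Detect it by click chemistry and quantify individual neurons, using cycloheximide to define background.
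4. Blot for ATF4, CHOP, and heme oxygenase 1 to see whether ATF4 and its downstream response persist together.
5. Express each drug effect as (stressor − stressor with drug)/(stressor − vehicle). Zero means no reversal, and one means complete reversal.

If ISRIB partly reverses translational repression but hardly changes ATF4, it is working, yet your present RNA comparison cannot establish ATF4 independence. Prioritize genes that fall with PERK inhibition as possible ATF4 targets. Because PERK controls more than ATF4, confirm dependence by ATF4 knockdown. Genes that remain induced after verified loss of ATF4 are the ones to take into your search for other factors.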